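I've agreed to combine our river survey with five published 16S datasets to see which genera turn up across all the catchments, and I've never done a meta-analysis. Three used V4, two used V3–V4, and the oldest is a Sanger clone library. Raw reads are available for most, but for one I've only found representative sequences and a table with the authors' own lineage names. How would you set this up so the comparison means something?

I'd reprocess everything possible over the shared V4 region and compare genus presence, since abundances across protocols are unreliable.

1. Record primers, extraction method and sample type, keeping comparable samples.
2. Trim to the same V4 segment with cutadapt and denoise each Illumina run separately in DADA2.
3. Extract V4 from the Sanger and representative sequences, then classify everything against one SILVA release. Link the table's counts by sequence ID, replacing the authors' names, and request their raw reads. Freshwater Comamonadaceae labels can mislead: Lhab-A2 appears to mix Limnohabitans with Polaromonas relatives. Realign sequences from this family together with references from all neighbouring genera, naming a genus only if placement holds with both full-length and V4-trimmed references.
4. Rarefy the high-throughput samples to a common depth and define presence beforehand, say 0.1% in at least two samples per catchment.
5. Repeat with other thresholds, dropping each study in turn.

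Use the clone library only as supporting evidence, because it's too shallow to show absence. Catchment and study are probably confounded, so shared genera will be more convincing than differences.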